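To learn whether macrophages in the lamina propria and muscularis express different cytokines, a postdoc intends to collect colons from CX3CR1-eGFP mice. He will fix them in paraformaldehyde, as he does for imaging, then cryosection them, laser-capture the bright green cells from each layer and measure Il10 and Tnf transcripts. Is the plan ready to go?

I would change the fixation, which generally reduces the amount and quality of RNA available for detecting scarce transcripts. Plain freezing tends to give dim cells, but sucrose treatment may preserve fluorescence. In this mouse line, unfixed, sucrose-treated cortex yields identifiable microglia after dehydration and an RNA integrity number (RIN) above 8. Colon is a different, RNase-rich tissue, so he should check one first.

Working RNase-free, he should perfuse with 20 ml of phosphate-buffered saline (PBS) and 20 ml of 20% sucrose in PBS, refrigerate the colon overnight in 30% sucrose in PBS, and freeze it in −40 °C isopentane. Sections of 8 µm go directly from −80 °C through 70%, 95%, 100% and 100% ethanol, a minute apiece, then through two five-minute xylenes. After at least an hour of vacuum drying, he should count macrophages in both layers at 20× and measure section RIN.

Light fixation is worth considering only if the cells are invisible. With clear cells and a RIN near 8 or above, he should collect the remaining colons unfixed.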